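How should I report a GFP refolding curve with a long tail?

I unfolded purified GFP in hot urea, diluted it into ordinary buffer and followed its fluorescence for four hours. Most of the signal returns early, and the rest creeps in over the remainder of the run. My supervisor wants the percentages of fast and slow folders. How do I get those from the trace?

Best answer: That tail may be chromophore maturation. Purified GFP can apparently contain immature molecules that refold and then oxidize, typically giving 10–20% of recovery at about 0.02 min⁻¹. Counting them as folders distorts your percentages.

Fit three rising exponentials with free rates. Separately, denature the same variant with 5 mM dithionite, dilute into aerated buffer without dithionite, and fit one exponential. If that reoxidation rate matches your slowest rate within uncertainty, report the slowest phase as maturation. Your folding fractions then come from the two faster amplitudes: A1/(A1 + A2) and A2/(A1 + A2).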